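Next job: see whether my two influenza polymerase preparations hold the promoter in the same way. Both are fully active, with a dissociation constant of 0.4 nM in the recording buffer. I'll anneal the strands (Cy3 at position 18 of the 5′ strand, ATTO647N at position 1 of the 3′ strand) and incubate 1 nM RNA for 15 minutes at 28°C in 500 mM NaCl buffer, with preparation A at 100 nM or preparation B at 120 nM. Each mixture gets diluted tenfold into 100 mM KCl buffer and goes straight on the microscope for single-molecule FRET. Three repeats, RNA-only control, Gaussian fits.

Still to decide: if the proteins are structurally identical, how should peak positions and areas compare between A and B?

Let's write down what reaches the microscope. After dilution we have 0.1 nM RNA with either 10 nM A or 12 nM B. Protein is in large excess, so the bound fraction is approximately its concentration divided by that concentration plus 0.4 nM. We get 96.2% for A and 96.8% for B, so the 20% difference in protein becomes less than one percentage point in occupancy.

Could leftover RNA supply a peak that we mistake for a second conformation? We expect only 3 to 4% free RNA, and the RNA-only control in recording buffer tells us where it lies. It could make a small shoulder, but a peak holding a third of the molecules would require binding roughly tenfold weaker than stated, or worse.

Then we have the salt change. Binding may be weaker in 500 mM NaCl, so perhaps we start recording before it has settled. With a rough association rate of a million to ten million per molar per second, 10 nM protein binds in about ten seconds to two minutes. B would be only 20% faster, so any difference should be small and brief, and comparing early with late bursts would reveal it. Both mixtures also carry over the same 50 mM NaCl. That might weaken binding somewhat, but even a doubled dissociation constant gives us about 93% and 94% bound.

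If the proteins are structurally identical, we should therefore see the same peak positions and the same normalised areas, within the scatter of the repeats. Positions depend on the bound structures, and the balance between those structures does not depend on the concentration of spare polymerase. We needn't match the concentrations, and a substantial, reproducible shift would point to a real difference between the preparations.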